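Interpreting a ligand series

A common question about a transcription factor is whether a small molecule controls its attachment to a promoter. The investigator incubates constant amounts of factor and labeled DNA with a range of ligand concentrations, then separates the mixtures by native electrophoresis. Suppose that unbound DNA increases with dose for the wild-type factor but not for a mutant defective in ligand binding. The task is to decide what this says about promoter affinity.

The unbound band is what remains after two processes have removed DNA: formation of soluble complexes, and formation of aggregates that cannot enter the gel. A ligand that suppresses either process strengthens the band. Treating all absent probe as specifically bound can therefore exaggerate an affinity change or create one entirely. Both routes depend on ligand binding, so the mutant cannot separate them.

Keep separate accounts. Image the wells along with the lanes, and divide every signal by the DNA-only lane's total. Then calculate:

Missing fraction = 1 − free − discrete complex − well − smear.

Release is plausible when lost complex accounts for the gain in free DNA. When the gain comes from well or missing material, suspect solubilization, and check how much probe sediments with and without ligand. The frequency of this artifact has not been established, so each system needs checking.

Before claiming release, determine Kd in centrifuged solution, using conditions that lose little material. The ratio of Kd at saturating ligand to Kd without ligand must show an increase clearly larger than replicate uncertainty and the effect of a nonbinding analogue.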